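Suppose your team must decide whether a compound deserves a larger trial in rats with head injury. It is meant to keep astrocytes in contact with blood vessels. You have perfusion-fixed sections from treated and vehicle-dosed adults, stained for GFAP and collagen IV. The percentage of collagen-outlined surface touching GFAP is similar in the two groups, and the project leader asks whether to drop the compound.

You cannot decide yet. In such tissue, the segments richest in GFAP often barely stain for collagen IV, so your outline may exclude the very vessels the compound protected. The size of that underestimate is unknown and may differ between groups. Stain spare sections with an independent vessel marker, confirming that it runs through dense GFAP and leaves GFAP staining intact. Build the surface from that marker alone, then recalculate each rat's percentage within one fixed contact distance of GFAP. Compare this with the collagen-only figure before you judge the drug.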